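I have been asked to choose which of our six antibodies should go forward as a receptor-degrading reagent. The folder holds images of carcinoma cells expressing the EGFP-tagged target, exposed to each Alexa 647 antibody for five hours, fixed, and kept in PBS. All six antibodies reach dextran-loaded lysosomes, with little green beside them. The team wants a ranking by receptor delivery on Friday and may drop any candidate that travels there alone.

My ranking depends on whether these images could show lysosomal receptor at all. EGFP's fluorescent fraction is about 1/(1 + 10^(6 − pH)), under a tenth at pH 5, while Alexa 647 stays bright. Fixation and PBS storage do not guarantee recovery, so I could discard our best antibody.

I need permeabilized samples first. For each candidate, I will fix paired dishes loaded with fixable dextran and give one 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. I will image both in neutral buffer at identical settings and compare background-subtracted GFP within dextran spots, including no-antibody and untransfected controls.

Any signal gained means that the tag had arrived but was masked. Residual acidity is an unproven explanation, and the evidence is narrow, so these pairs are my check. I will rank on the permeabilized values above the no-antibody baseline.

Candidates that stay dark get anti-receptor staining and protease inhibitors before rejection. Since delivery need not produce net loss, I also want 24-hour immunoblots before recommending one.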